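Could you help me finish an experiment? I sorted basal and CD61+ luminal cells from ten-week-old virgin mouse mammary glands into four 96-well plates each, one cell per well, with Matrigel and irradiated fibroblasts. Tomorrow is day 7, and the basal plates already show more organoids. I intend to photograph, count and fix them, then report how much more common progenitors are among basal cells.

Please skip the fixation. Luminal clones are often too small to see, so counting could miss about half and create a false basal advantage.

After photographing, dissociate every well separately, including those that look empty. Replate onto irradiated fibroblasts in mammary colony medium with serum, EGF and 10 µM Y-27632, at 5% oxygen. Dilute only the large clones. Count epithelial colonies 6–7 days later.

Then give two results: the share of assayed wells producing any colony, and each positive clone's output, calculated as colonies divided by the fraction plated.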